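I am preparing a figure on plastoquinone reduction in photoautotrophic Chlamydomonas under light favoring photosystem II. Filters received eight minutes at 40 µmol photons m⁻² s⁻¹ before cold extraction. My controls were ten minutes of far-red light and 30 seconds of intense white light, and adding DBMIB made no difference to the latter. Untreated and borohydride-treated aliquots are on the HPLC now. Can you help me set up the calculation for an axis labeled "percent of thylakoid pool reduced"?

Your treatment lasts sixteen times as long as your bright control. Over minutes, even modest light can reduce plastoquinone that a 30-second exposure never reaches, probably by exchange with storage pools. Roughly two-thirds of the total may become reduced where the control reaches only half. Your DBMIB check speaks only for the quickly accessible portion.

Label the main axis "reduced fraction of total plastoquinone" and plot F, the untreated plastoquinol signal divided by the borohydride-treated signal. Draw the far-red value, F_ox, and the bright-light value, F_red, as horizontal lines. Put spectra, intensities and durations in the legend.

In a second panel, show 100 × (F − F_ox)/(F_red − F_ox) as a normalized index. Let that axis extend past 100%, retain every high point, and include both controls' uncertainty in the error bars. Drop your proposed label, because stored material could contribute even below 100%.

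Describe exchange as likely but unproven. If points lie above F_red, sample between 30 seconds and eight minutes. Rising F with constant total plastoquinone per cell would favor recruitment over synthesis.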